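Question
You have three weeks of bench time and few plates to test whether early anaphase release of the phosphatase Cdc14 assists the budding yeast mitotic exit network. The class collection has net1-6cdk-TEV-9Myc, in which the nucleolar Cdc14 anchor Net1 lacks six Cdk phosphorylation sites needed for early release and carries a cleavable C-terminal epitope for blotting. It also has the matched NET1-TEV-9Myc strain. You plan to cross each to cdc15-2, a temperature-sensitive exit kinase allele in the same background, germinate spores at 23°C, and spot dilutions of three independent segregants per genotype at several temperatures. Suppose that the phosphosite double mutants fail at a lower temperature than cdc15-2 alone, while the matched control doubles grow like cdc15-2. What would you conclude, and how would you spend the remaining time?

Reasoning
The tempting reading is that losing early release leaves a weakened Cdc15 unable to finish mitosis. That requires the growth defect to come from the six substitutions themselves, so I would ask what else could produce it.

A stray mutation is unlikely if three independent segregants agree, unless it is tightly linked, and the shared background helps. Selection for suppressors should be limited by germination at 23°C. The tag also seems cleared, because the matched control doubles grow like cdc15-2. However, that control shows only that the tag is harmless on a Net1 that retains its phosphorylation sites. Every phosphosite mutant you have tested is tagged.

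Could the tag matter only on the mutant? The exit network also frees Cdc14 by promoting phosphorylation of Net1 and Cdc14. Nine Myc repeats might make Net1 slightly harder to disengage, with Cdk phosphorylation normally providing enough margin to hide this. Remove those sites and weaken Cdc15, and release could fail, although untagged mutant Net1 would have coped. That would give exactly your plates. Being cleavable does not help, since the epitope stays attached without TEV protease.

I have no evidence that this tag behaves that way, and a real contribution from early release seems somewhat more likely to me. But the alternative involves the very protein whose grip you are testing, and further temperatures or another exit mutant would carry the same ambiguity. Removing the tag would settle it.

I would therefore conclude for now that the tagged phosphosite allele enhances cdc15-2. Spend the remaining time replacing the tag with a stop codon, terminator and marker in both double mutants, using direct transformation at 23°C to avoid another cross. Sequence the junction and the six sites in independent transformants, then spot them beside their tagged parents and cdc15-2 at 23°C and the discriminating temperature. If the defect persists, you have good genetic support for early release assisting exit. If it disappears, the interaction needed the tag and cannot support that claim.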